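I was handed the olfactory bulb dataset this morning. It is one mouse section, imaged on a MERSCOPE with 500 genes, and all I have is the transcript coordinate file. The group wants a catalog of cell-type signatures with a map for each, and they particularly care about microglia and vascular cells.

My instinct is to make one bin per cell and run independent component analysis. But those bins would hold sparse fragments, and I could end up cataloging lone genes. Since the analysis unmixes overlapping sources, I can afford several cells per bin. Around 40 µm should still give me microglia.

I'll let contributor counts decide. I'll build 10, 20, 30, 40, 60 and 90 µm grids, exclude bins with fewer than five molecules, and run sctransform and 100-component FastICA on all genes. After turning each component's most extreme weight positive and keeping those with kurtosis over 3, I'll standardize its loadings and count genes reaching |z| ≥ 3.

Then I'll graph the shares of components with one gene and with up to three. I want a width well above where they surge that still separates the bulb's layers.

I shouldn't optimize kurtosis, which rises as bins shrink, or trust stability, since one abundant gene can reproduce beautifully. Before labeling anything microglial or vascular, I need several matching markers and a sensible map.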